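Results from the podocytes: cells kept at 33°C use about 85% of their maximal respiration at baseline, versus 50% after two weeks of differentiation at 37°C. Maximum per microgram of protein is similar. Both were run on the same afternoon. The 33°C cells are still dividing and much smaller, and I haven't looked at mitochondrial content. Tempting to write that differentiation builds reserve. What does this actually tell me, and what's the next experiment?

It tells you that the differentiated cells respire less at baseline. With similar maxima, going from 85% to 50% means basal respiration per microgram fell by about 40%. Reserve is larger in this assay, but "builds" implies added capacity, which you haven't shown. I'd write, "Differentiated podocytes had lower basal respiration and similar maximal respiration per unit protein, leaving greater spare capacity," and state the assay temperature.

The likeliest explanation is that they stopped paying for growth. Check your oligomycin step, if you included one, as lower ATP-linked respiration would fit that. The larger cells may also have more capacity per cell, which protein normalization hides.

Temperature is the other issue. If both were assayed at 37°C, the 33°C cells were freshly warmed, which could inflate their basal rate. Warming can also hide a higher maximum in cool-adapted adipocytes. Podocytes may differ, so check whether the maxima still match when both groups are assayed at 33°C. Assuming this is the temperature-sensitive SV40 T line, your culture shift also changes temperature, proliferation and differentiation together.

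Next, I'd compare 33°C cells with cells after about 3, 7 and 14 days at 37°C, assaying at both temperatures across three independent cultures. Titrate FCCP for each state, since an underestimated maximum could also produce that 85%. Measure cell number, protein, citrate synthase, EdU and synaptopodin in parallel.

If basal respiration falls as division stops, before differentiation markers rise, growth arrest is the better explanation. If maximum and citrate synthase per cell rise with the markers, you can argue for added capacity.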